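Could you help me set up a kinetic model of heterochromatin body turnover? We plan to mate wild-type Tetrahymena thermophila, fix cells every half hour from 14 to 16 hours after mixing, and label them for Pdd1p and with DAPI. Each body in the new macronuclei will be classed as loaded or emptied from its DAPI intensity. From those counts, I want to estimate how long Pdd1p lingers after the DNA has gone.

Change the classification before fitting anything. Throughout your window, Pdd1p bodies stain poorly with DAPI while still containing DNA. Your emptied class would include loaded bodies, so the model could return a lag that does not exist.

1. Label each sample for Pdd1p and with an anti-DNA antibody, which stains these bodies intensely.
2. Include a DNase-treated slide and one without the anti-DNA antibody. Both should lose the signal, and any remainder needs resolving before you count.
3. At 14 hours, support the assignment with FISH for the eliminated element Tlr1, followed by Pdd1p immunostaining.
4. Tabulate antibody-positive bodies, antibody-negative bodies and cells without bodies at each time. Expect most exconjugants to lack Pdd1p staining by 15 hours, so prepare extra late slides.

Do not fit a degradation rate to brightness, because neither stain is an established measure of DNA concentration here. Build the model on relative staining classes, and include a lingering Pdd1p state only if you find bodies that retain Pdd1p without the anti-DNA signal.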